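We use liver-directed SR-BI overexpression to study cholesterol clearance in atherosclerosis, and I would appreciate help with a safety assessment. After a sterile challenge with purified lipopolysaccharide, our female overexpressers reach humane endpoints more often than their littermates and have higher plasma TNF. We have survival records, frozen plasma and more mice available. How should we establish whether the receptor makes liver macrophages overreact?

First find out whether these mice make enough corticosterone to restrain inflammation. Extra hepatic SR-BI can leave the adrenal cortex almost without stored lipid, probably by intercepting HDL cholesterol. This requires no adrenal transgene expression and could explain both the TNF and the deaths.

Measure Oil Red O droplet area as a percentage of cortex in about five mice per genotype, both in resting and in challenged animals. Compare corticosterone after challenge in about eight per genotype, at matched times. An increase over baseline is not enough.

Then run the decisive experiment, assigning overexpressers and littermates alike to steroids or vehicle. A starting regimen is subcutaneous 6α-methylprednisolone at 1.6 mg/kg with fludrocortisone acetate at 40 µg/kg at challenge, followed by four daily half doses.

Calculate the survival benefit within each genotype, because converging curves could reflect harm to treated littermates. Steroids also dampen endotoxin responses directly, so interpret a benefit as adrenal only if the staining and hormone results agree. This approach rests on limited evidence from septic males, so pilot it in your females.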